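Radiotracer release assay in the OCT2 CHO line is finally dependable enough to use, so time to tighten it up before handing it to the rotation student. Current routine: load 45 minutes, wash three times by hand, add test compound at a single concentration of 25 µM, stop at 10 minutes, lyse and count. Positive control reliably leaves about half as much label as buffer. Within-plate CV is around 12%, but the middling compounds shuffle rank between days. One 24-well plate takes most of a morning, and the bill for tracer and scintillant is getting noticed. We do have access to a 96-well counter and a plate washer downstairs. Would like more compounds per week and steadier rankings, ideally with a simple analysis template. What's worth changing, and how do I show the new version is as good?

Move to 96 wells and the plate washer, but fix the timing too, since staggered hand washing probably contributes to the shuffling. Use poly-D-lysine plates compatible with the counter, load in 50 µL at your current tracer concentration, wash gently, release into 100 µL, and stop with ice-cold washes. Count in the plate with about 100 µL of scintillant, aiming for at least 2,000 counts in positive controls. Check that the washer is approved for radioactivity and leaves monolayers intact.

First run a 1, 2, 5 and 10 minute time course and choose the widest window before the positive control plateaus. Try 20-minute loading too. Keep 25 µM, with scattered triplicates of 24 compounds and eight wells each of buffer, positive control and time zero.

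In the template, subtract background and calculate 100 × (buffer − test)/(buffer − positive) per plate. Keep negative scores, which mean more label retained than in buffer. Blockers do this, but some OCT1 substrates also slow efflux, possibly by competing from inside, and OCT2 substrates might too. So check a zero or negative scorer by direct uptake before calling it a nonsubstrate. Average three independent days and report tiers, since close compounds will always swap ranks. Run concentration curves where order matters.

To validate, test about 12 compounds spanning the range in both formats on three days, with the student doing one. Set criteria beforehand, such as agreement within 15 points, CV below 10% and smaller between-day SDs. If cells lift or counts are too low, fall back on 48 wells with multichannel washing.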